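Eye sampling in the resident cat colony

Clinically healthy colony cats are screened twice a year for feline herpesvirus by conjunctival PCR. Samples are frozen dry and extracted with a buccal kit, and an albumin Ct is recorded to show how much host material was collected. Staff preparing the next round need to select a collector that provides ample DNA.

1. Choose a small flocked swab. Expect about fivefold more host DNA than from a cervical brush, even in anaesthetised cats.
2. Do not substitute something rougher to boost yield, because cells must also be reached, held and released.
3. Confirm the choice locally, since the evidence is narrow. Randomise swab and brush to opposite eyes of uninfected cats without inflammation, and process both routinely.
4. Average the brush-minus-swab Ct differences and raise 2 to that power, assuming perfect doubling. This gives relative DNA yield, which does not establish better virus detection.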